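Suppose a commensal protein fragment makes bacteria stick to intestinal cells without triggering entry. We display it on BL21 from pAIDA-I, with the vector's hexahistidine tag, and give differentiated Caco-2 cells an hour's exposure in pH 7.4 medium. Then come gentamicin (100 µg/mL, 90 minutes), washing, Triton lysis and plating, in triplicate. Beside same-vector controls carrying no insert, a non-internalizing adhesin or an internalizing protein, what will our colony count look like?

Picture one of your bacteria settling onto the brush border. Its fragment grips the surface, and over the hour it is joined by many more neighbours than a no-insert bacterium would have. The cell beneath receives no signal to engulf it, so it is still outside, and probably still growing, when the medium changes.

Could its hexahistidine tag carry it in anyway? Positively charged peptides can promote uptake, but histidine's side chain has a pKa near 6, so only a few percent are protonated at pH 7.4. The tag would need a substantially acidic environment to act as a polycation, and an hour in buffered medium is unlikely to provide one. Any small effect would also be shared by your tagged controls.

Next comes gentamicin, at tens of times the concentration needed to inhibit BL21. The bacterium is warm, fed and maintaining the membrane potential that draws the drug in, so it should be lethally damaged well within 90 minutes. Might its position shelter it? It is too large to slip between tightly packed microvilli, while gentamicin diffuses readily through the surface coat. A few bacteria in clumps or monolayer gaps may survive, and prolonged contact may lead to occasional incidental uptake. However, rivalling a working internalizing protein would take protection on a scale that simple adhesion is unlikely to give, and your adhesin control experiences the same opportunities. By the time you wash and add Triton, your typical bacterium may still be attached, but it can no longer form a colony.

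Expect a low count, close to the non-internalizing adhesin, at or somewhat above the no-insert control, and well below the internalizing protein. A few colonies are normal background. The assay will correctly score your fragment as not promoting entry, and you would see its stickiness by plating washed parallel wells without gentamicin.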